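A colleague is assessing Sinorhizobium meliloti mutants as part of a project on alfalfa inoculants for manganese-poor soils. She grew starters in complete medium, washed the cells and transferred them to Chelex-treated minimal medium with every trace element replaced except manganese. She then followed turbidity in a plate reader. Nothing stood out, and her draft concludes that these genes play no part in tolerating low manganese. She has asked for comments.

The conclusion is premature. Her medium contains iron, which at only 1 µM can cover for a mutant's poor tolerance of manganese shortage. Whether rhizobia behave this way needs checking. She should withhold manganese, iron and zinc from both starters and test cultures, then return each singly at 1 µM. Any mutant that falls behind wild type and catches up with manganese deserves follow-up, including one that also responds to iron. To attribute the defect to manganese, she should see whether it worsens without the manganese importers, using the importer-deficient parent for comparison.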